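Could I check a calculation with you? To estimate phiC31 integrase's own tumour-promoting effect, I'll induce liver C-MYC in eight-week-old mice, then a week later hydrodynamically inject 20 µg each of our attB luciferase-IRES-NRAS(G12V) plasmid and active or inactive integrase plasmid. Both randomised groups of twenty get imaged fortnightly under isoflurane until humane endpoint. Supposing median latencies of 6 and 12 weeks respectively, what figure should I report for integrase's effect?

PhiC31 integrase inserts attB plasmids into genomic pseudo-attP sites, making their cargo permanent and heritable. Without it, the plasmid stays mostly episomal, tends to be silenced, and is diluted as cells divide. Your cargo includes NRAS(G12V), which cooperates strongly with MYC. So the active group gets hepatocytes that keep a second oncogene as they expand, while the inactive group gets mostly fading expression and rare random integrants. That alone could readily explain six weeks against twelve.

Could the backbone, luciferase, luciferin or isoflurane contribute? Both groups receive the same donor and imaging schedule, and longer reporter expression is hardly a plausible cause of halved latency. Persistent RAS is the difference that matters.

The arithmetic gives a median six weeks shorter, or a 50% reduction, which isn't a hazard ratio. You can report that as the effect of active integrase delivered with an NRAS donor. However, you could get the same result if integrase had no tumour-promoting activity of its own, so there is no figure for that effect to report from this design.

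To get one, compare active and inactive integrase using an attB luciferase donor without NRAS, keeping MYC induction and injection identical. Add a pair without donor if you want to separate the enzyme's damage to the genome from donor insertion. Then report the median difference and hazard ratio, with confidence intervals.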